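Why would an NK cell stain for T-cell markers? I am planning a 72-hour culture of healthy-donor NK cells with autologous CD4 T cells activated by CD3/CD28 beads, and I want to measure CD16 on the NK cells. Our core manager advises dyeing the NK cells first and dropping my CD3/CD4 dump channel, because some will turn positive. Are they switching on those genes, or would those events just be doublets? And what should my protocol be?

The CD3 comes from the T cells. It transfers to a fraction of the NK cells during contact, so you get real, single NK cells with CD3 on their surface. Many NK cells also stain dimly for CD4. The source of that signal is unsettled: it may be transferred too, or the NK cells may make their own. A label applied beforehand identifies them either way.

Your manager is right about the dump channel. This happens in exactly your system and is present at three days. Expect CD3 exclusion alone to discard roughly 5–40% of the NK cells, which get mistaken for T cells, NKT-like cells or doublets. Your CD16 measurement would describe only the remainder. True doublets still need removing, but a singlet gate is the tool for that.

Here is the protocol.

1. Before the populations meet, stain the purified NK cells with 5 µM CFSE for 10 minutes at room temperature.
2. Wash them and add them to the activated T cells. Put some of the same labelled batch into NK-only wells.
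3. At 72 hours, harvest and stain for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark. Include a viability dye, and give CD4 its own channel if you want to see it.
4. Gate on live singlets and then on CFSE-positive cells. Each division roughly halves the dye, so extend the gate to take in the dimmer generations.
5. Record CD3 and CD4 within that population without excluding on either.

If you see a CD3-positive subset, don't name it the "helped" population. Contact with activated CD4 T cells strongly increases NK killing, but whether the cells carrying CD3 are the better killers is an open question.

For your experiment, remove CD3 and CD4 from the dump channel and compare CD16 on all live, CFSE-positive singlets between co-culture and NK-only wells.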